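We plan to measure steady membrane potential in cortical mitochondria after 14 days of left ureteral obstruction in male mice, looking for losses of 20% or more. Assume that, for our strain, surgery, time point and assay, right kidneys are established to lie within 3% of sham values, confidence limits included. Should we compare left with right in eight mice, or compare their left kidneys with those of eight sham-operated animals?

Taking a control from the treated animal raises the question of whether the treatment moves it, since a shifting reference can hide or invent an effect. In sucrose preference tests, for instance, an unfamiliar injection can make mice drink more water, probably through stress, lowering the score although sucrose drinking barely changes.

In your model, the opposite kidney can develop poor succinate respiration and signs of swelling, masking damage on those measures unless shams are included. But masking requires a shift in the endpoint being compared. Yours is bounded at 3% under these exact conditions, far too little to conceal a 20% loss.

So use the eight mice. Prepare both kidneys together, assay at equal protein, and report the paired difference in potential with its confidence interval.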